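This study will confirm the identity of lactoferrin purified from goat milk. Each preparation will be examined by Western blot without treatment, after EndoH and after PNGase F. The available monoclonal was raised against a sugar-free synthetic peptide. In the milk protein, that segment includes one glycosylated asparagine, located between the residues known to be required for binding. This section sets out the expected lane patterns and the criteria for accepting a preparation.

A blank PNGase F lane will not by itself fail a preparation. Although deglycosylation might seem certain to improve access, this enzyme converts the epitope's asparagine to aspartate. The added charge could abolish binding even at a nonessential position and with an antibody that needs no sugar. EndoH retains the asparagine, so detection may persist. Acceptance will require a positive untreated lane and a shifted PNGase F product visible by both Coomassie staining and polyclonal blotting. Since this effect is sparsely documented, those controls will also establish whether our monoclonal shows it.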